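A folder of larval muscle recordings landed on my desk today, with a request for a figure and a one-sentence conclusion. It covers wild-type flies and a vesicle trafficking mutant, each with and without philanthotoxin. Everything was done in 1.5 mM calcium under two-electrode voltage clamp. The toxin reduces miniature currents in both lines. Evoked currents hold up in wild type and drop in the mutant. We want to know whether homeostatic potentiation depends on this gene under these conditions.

Is there any reason to distrust the plain reading? Lost compensation can mislead when it is recorded at 0.3 to 0.5 mM calcium, because some mutants cannot express potentiation there yet do so at physiological levels. These files were collected at 1.5 mM, so low recording calcium cannot explain the failure. They are also clamped currents, which removes my concern about nonlinear summation. I can analyze them as they stand.

For each muscle, I will divide the average evoked current by the average miniature current to get quantal content. I will then express each treated group relative to untreated muscles of its own genotype and test whether the toxin response differs between the lines. A fully compensating synapse with half-sized miniatures releases twice as many quanta, while one that cannot compensate stays near its starting value.

The figure will show miniature amplitude, evoked amplitude and quantal content for all four groups. If the statistics bear out the traces, my sentence will be that the gene is required for acute homeostatic potentiation at 1.5 mM calcium.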